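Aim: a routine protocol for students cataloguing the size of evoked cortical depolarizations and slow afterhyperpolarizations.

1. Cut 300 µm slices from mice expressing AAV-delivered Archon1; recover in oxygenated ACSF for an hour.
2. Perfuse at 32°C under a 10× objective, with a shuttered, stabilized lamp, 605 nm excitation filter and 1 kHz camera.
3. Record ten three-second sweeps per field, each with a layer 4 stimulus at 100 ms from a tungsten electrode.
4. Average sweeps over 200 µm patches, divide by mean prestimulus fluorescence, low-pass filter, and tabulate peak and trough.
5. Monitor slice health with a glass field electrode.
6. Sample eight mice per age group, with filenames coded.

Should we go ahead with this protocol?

Archon1 brightens with depolarization, so students will read any fall below baseline as hyperpolarization. The camera, however, records all the light from a patch, including tissue background, and Archon1 is dim. Population signals will probably be small, roughly a percent or less, with the afterhyperpolarization smaller still.

Several concerns seem manageable. Excitation at 605 nm is suitable and largely avoids the flavoprotein response that complicates blue-light imaging. The stabilized lamp limits source drift, and 1 kHz is ample for compound depolarizations, provided the filter preserves the peak. Stimulation can change light scattering as tissue swells, but this should be less prominent with single shocks than with trains.

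The larger risk is that fluorescence need not stay flat once the shutter opens. Each sweep is normalized to its first 100 ms and then followed for another 2.9 seconds. Archon1 is fairly photostable, but even slight bleaching of indicator or background, or settling after light onset, could rival the slow signal. A downward drift would give an early peak followed by an apparent trough in a slice with no afterhyperpolarization at all. Averaging and low-pass filtering preserve that drift, and the baseline is too short to extrapolate it reliably. The field electrode confirms a healthy response but cannot validate the optical tail. Since background and expression may vary with age, the artifact could even produce a convincing age difference.

I would go ahead with one change: interleave sweeps without a stimulus, using identical shutter timing in each field, and subtract their normalized average before measuring peak and trough. Those sweeps will also show students how large a trough appears when nothing was evoked. I am fairly confident that the early peaks are usable as planned, but the uncorrected troughs carry a substantial risk of reflecting optical drift.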